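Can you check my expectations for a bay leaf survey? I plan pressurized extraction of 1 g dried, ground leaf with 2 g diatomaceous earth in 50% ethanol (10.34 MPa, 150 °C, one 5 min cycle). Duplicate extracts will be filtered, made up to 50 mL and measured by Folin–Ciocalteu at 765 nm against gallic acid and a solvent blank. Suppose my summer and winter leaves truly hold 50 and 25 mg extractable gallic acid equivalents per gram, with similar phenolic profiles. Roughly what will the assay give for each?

Let's follow the phenolics from leaf to cuvette. The step that gives us pause is 150 °C, since some polyphenols are heat-sensitive. To spoil our expectation, heating would have to destroy a sizeable share of their reducing capacity, say a fifth or more. But the exposure lasts only five minutes plus warm-up, in a closed cell with limited oxygen. Folin–Ciocalteu also responds to reducing groups rather than intact molecules, so a hydrolysed glycoside or a fragmented procyanidin generally still counts. We could see changes in individual compounds while the total barely moves. Heat can also generate reducing browning products, but over so short a run we would expect a modest contribution.

Next we ask whether one cycle extracts enough. We have ground leaf, dispersed in diatomaceous earth, in a solvent well suited to these compounds. At this temperature, viscosity is low and diffusion is fast, so we should recover most of the extractable material. With similar phenolic profiles, any small fractional loss should be similar in both seasons and leave their ratio intact. A second extraction of one summer residue would check this cheaply.

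Now we put in the numbers. One gram extracted into 50 mL gives about 1.0 mg/mL gallic acid equivalents for summer and 0.5 mg/mL for winter. We dilute these as needed to fall within the standards, then multiply back.

So we expect roughly 50 mg gallic acid equivalents per gram for summer leaves and 25 mg/g for winter leaves, preserving the twofold difference.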